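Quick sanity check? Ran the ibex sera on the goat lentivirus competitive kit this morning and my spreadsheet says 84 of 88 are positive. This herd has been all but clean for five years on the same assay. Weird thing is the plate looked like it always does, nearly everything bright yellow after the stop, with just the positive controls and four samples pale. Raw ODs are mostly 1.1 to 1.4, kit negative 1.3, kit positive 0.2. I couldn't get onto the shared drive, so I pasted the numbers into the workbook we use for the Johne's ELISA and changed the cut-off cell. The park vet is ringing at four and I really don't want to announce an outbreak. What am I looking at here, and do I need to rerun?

Your spreadsheet is almost certainly reading the plate backwards, so you have 84 negatives and four reactors. Johne's ELISAs are indirect, with yellow meaning positive, whereas in your competitive kit pale means positive. The plate doesn't need rerunning.

- Recalculate in a fresh sheet using the insert's formula, cut-off and control limits. Percent inhibition is usually 100 × (1 − sample OD/negative control OD), putting most samples between −8% and 15%, and your positive control at 85%.
- Retest the four pale samples in duplicate and check those animals' previous results. Send any that repeat for immunoblot or PCR, since false positives are plausible in a nearly clean herd.

At four, tell the vet: "There's no sign of a herd-wide outbreak. We have 84 negatives and four screening reactors awaiting confirmation."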